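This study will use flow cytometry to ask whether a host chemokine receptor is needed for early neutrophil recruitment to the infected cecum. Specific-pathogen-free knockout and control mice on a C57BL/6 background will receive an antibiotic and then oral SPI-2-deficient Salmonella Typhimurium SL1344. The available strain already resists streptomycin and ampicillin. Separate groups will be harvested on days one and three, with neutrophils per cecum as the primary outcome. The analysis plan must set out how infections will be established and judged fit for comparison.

The customary approach is to pretreat with 25 mg streptomycin and accept high fecal counts as evidence that the model worked. With a SPI-2 mutant, that can pass mice that have almost no colitis, despite intact SPI-1. Both genotypes could then recruit few neutrophils, making the receptor look dispensable. Ampicillin gives around 100 times more day-one fecal lipocalin-2, along with stronger cecal pathology and steadier colonization through day four. The early difference requires the resident microbiota. Our money is on which commensals survive, more than how many, but none of the following steps relies on that bet.

1. We will compare knockout and control littermates, so that microbiota differences between colonies are not mistaken for an effect of the receptor.

2. Every mouse will receive a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. We suspect that leftover drug could hold back a sensitive strain, so we will keep to the resistant stock.

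3. We will collect feces for baseline lipocalin-2 just before infection. At 24 hours after pretreatment, we will gavage 5 × 10^7 CFU.

4. On day one, we will measure fecal CFU and lipocalin-2 in all mice, including those assigned to day three. Controls should carry about 10^9 CFU/g, with lipocalin-2 climbing from a low baseline to around 10,000 ng/g. Our working threshold for inflammation will be 200 ng/g.

5. We will judge the model by the control genotype. If those mice are colonized but uninflamed, we will review the pretreatment before drawing any conclusion about the receptor. Knockouts will not be excluded for low lipocalin-2, since that could be part of their phenotype.

6. Once the controls show both colonization and inflammation, we will compare neutrophils per cecum between genotypes at each harvest, reporting CFU and lipocalin-2 beside them.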